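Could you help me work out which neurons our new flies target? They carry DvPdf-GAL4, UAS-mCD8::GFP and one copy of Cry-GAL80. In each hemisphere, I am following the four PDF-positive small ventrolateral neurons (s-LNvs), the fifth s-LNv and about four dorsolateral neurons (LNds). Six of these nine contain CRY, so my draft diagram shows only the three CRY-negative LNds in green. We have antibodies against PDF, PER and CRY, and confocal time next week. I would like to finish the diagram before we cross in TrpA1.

That diagram would erase four neurons that keep expressing. GAL80 inhibits GAL4 by binding it, so a cell can contain CRY and still make too little GAL80 to stop a strong driver. A promoter's reported pattern can mislead too, because GAL4 amplification makes even weak activity visible.

With your pairing, expect to lose only the fifth s-LNv and the CRY-positive LNd. The PDF-positive s-LNvs stay green despite their CRY, and the CRY-negative LNds apparently do too. Here is the plan.

1. Tabulate driver strength and detectable CRY for each cell group.
2. Pencil in loss where CRY is present and the driver is moderate, and retention where CRY is undetectable. Flag the most strongly driven cells as possible escapers.
3. Image your exact genotype, with one GAL80 copy, beside siblings without GAL80, using the same settings. Co-stain for PDF, PER or CRY so that you can identify cells that have gone dark.
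4. Score fibres as well as cell bodies, since one missing cell can fall within counting variation. Fibres from the fifth s-LNv and CRY-positive LNd should vanish, while the neighbouring PDF-positive dorsal projection persists.
5. If you need the PDF neurons excluded, try a second Cry-GAL80 copy or add Pdf-GAL80, which does block this driver in them. Then image again.
6. Base the diagram and the TrpA1 interpretation on what you see. Treat your present genotype as targeting PDF neurons plus CRY-negative LNds. An effect abolished by Cry-GAL80 points to the two CRY-positive evening cells, whereas one that survives could still come from PDF neurons.

This expectation rests on qualitative imaging and is firmer for the s-LNvs than for the CRY-negative LNds, so inspect those carefully. A low ratio of GAL80 to GAL4 is the likely explanation, but it has not been measured. Recheck if you change the driver, insertion or dosage.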